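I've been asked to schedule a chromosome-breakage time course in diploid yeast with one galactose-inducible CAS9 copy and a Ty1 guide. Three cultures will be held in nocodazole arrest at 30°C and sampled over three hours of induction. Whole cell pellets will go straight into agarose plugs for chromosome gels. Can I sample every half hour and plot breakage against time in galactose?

I'm treating time under a harmful treatment as exposure. That fails when cells that have shed the harm replace the others, which requires either unequal multiplication or a measurement restricted to survivors.

Colonies picked after days on galactose meet both conditions. Those rare survivors have mostly lost CAS9, probably as a result of cutting, and carry about three alterations, much as they would after a few hours. The additional days mainly cost viability.

But my cells are arrested, so no lineage can outgrow another, and none has to form a colony to be measured. A doomed cell contributes its DNA alongside a healthy one. The last sample therefore represents the same population as the first.

I'll take equal samples at zero and every thirty minutes, treat the three cultures as replicates, and plot the broken fraction against induction time.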